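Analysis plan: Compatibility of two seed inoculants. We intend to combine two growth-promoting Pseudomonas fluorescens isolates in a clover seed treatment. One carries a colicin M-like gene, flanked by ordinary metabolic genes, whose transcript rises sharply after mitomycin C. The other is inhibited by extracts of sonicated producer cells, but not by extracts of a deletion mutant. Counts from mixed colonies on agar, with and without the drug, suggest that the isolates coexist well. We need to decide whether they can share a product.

The existing counts cannot establish compatibility. With no evident lysis gene, induced cells may retain their bacteriocin until something damages them, as drying on a seed could. Our primary endpoint will therefore be suppression after drying and regrowth.

The partner will be mixed 1:1 with producer or mutant at OD600 0.01. We will spot 5 µL onto filter discs on King's B overlaid with soft agar containing 1 mM CaCl₂. After 16 hours at 28°C, discs will spend four hours in a chamber held near 33% humidity by saturated MgCl₂. They will then regrow, unrinsed, on fresh plates until hour 48. Control discs will stay moist.

We will estimate log10(partner CFU with mutant / partner CFU with producer). A positive value confined to dried discs will indicate antagonism that the original assay missed, provided producer and mutant recover equally.

This design borrows from syringacin M, where the evidence is narrow, and it may not transfer. Before accepting a null result, we will immunoblot cell-free disc washes for a tagged version of the protein.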